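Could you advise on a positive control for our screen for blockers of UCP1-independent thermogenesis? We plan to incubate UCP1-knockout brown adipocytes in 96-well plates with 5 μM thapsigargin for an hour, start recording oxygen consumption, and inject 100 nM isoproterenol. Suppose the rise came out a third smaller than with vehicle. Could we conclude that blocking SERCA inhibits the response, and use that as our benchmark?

Look at when your recording begins. The level from which you measure has already been exposed to the compound being judged. Whenever a treatment acts on the standard of comparison, the score can change although the quantity you care about does not. Microbiologists see this when LuxR and its inducer repress their reference promoter, by an unknown route, and make a test promoter look stronger than it is.

Your standard is resting respiration, and in these cells thapsigargin can push it up without changing the isoproterenol peak. Your missing third could therefore be entirely a higher floor. You would be benchmarking the screen on false inhibition, and other compounds that raise resting respiration could become hits. Subtracting inhibitor-only wells gives the same error.

Start recording before any compound goes in. Inject thapsigargin or vehicle, read at six-minute intervals for about an hour, then add isoproterenol and capture the peak. Call something a blocker only if it reduces peak minus pre-drug baseline without toxicity. Expect thapsigargin to score near zero on that measure. For your benchmark, inhibit the lipases ATGL and HSL together, which removes most of the response, and score that from the pre-drug baseline too.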